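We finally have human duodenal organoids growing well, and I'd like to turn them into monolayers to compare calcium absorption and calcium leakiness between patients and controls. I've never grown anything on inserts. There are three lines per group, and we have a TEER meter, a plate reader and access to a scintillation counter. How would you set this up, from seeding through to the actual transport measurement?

I'd use 6.5 mm, 0.4 µm polyester inserts and measure calcium-45 flux in both directions, piloting one control line first.

- Coat with collagen IV or 1:40 Matrigel. Seed about 200,000 cells per insert as singles and small clumps, in expansion medium with 10 µM Y-27632 for two days. Sparse seeding is the usual failure.
- Feed every two days, with 200 µL above and 600 µL below. Once confluent, usually within a week, withdraw Wnt and differentiate for about five days. Follow blank-subtracted TEER.
- Give 10 to 100 nM calcitriol or vehicle for the last 24 to 48 hours, and confirm TRPV6 induction.
- Use identical pH 7.4 buffer with 1.2 mM calcium on both sides at 37°C. Add about 1 µCi/mL tracer apically or basolaterally on matched inserts, and sample opposite every 30 minutes for two hours, replacing the volume.

Basolateral-to-apical flux estimates leakiness, and subtracting it from forward flux gives net active absorption. Include Lucifer yellow to spot damaged monolayers, but avoid a strict TEER cutoff, which could discard a real patient phenotype. If leak swamps net absorption, measure five-minute apical uptake instead.

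Run three inserts per condition over three passages, with patients and controls together. Your sample size remains three donors per group, so only large differences will show.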